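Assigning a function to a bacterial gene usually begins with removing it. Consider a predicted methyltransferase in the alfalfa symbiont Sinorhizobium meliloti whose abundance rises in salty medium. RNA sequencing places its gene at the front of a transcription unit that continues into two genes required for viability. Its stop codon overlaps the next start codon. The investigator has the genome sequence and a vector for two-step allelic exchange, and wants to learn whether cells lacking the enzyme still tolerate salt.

The design must keep the two essential genes expressed. An unmarked in-frame deletion seems to ensure this, since ribosomes still reach the normal stop codon. However, the discarded DNA may contain a promoter or help stabilize the transcript. If essential products then fall too low, mutants die and a dispensable gene appears indispensable.

1. Look up how the locus has been disrupted in relatives. Where in-frame deletion has failed, begin with a resistance cassette replacement. Where nothing is known, make both alleles from one pair of arms.
2. Set the boundaries to retain the overlap and the next gene's ribosome-binding site, which here lies inside the target.
3. Insert a cassette such as aacC1 in the operon's direction, with its own promoter and no following terminator. This is the decisive step, because it lets transcription continue into the essential genes. Omega interposons are unsuitable.
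4. Obtain integrants, then counterselect. For the marked allele, include its antibiotic so that wild-type revertants cannot grow.
5. Verify loss of the vector and of every intact target copy. Resistance alone also fits a single crossover.
6. Retain the cassette, as the strain may now depend on its promoter.
7. Compare downstream transcripts with wild type, since the cassette can shift them either way. Prefer the in-frame mutant if it is recoverable and expresses them normally.
8. Measure salt tolerance, and attribute a defect to the methyltransferase only if its gene alone corrects it in trans.

With equal arms and no fitness cost, roughly half of unselected second crossovers should be mutant. Finding none in n independent segregants limits their frequency to about 3/n with 95% confidence. If both designs fail, provide the downstream genes from another site before declaring the target essential.

This approach rests on qualitative experience at lbcA-lolB-ipk in Pseudomonas aeruginosa. The promoter's role remains an inference, which makes step 7 necessary.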